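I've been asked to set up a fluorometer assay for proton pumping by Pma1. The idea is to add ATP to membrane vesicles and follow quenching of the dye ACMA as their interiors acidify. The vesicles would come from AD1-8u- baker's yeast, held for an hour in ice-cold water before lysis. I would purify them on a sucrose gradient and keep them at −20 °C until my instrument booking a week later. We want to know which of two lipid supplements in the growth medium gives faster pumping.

A hasty reading of two flat traces would be that neither supplement supports pumping, when my handling could be responsible. In crude membranes from this strain, an hour of ice-water starvation plus −20 °C storage makes Pma1 undetectable in pH 7.5 ATPase assays. Whether purified vesicles suffer likewise is unsettled, but if they do, I'll have nothing to compare.

I'll first split one culture between immediate harvest and the water treatment, and measure each vesicle preparation fresh and after a week frozen. With equal protein in replicate cuvettes, I'll compare initial quenching rates, subtracting matched vanadate controls. If pumping drops, my first remedy will be to remove the step responsible.

My labmate asks, "Will fresh, unstarved vesicles definitely give you a signal?"

No. That handling avoids both losses in crude-membrane ATPase assays, but quenching also needs sealed vesicles facing the right way. I'll book an earlier session for the comparison. If my routine preserves pumping, I'll keep it, and if even fresh, unstarved vesicles fail, I'll fix the preparation before testing supplements.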